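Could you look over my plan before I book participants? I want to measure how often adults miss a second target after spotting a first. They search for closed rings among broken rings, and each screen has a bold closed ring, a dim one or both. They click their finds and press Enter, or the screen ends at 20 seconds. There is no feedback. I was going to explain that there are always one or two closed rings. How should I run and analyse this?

Change that explanation before anything else. Someone who has found nothing will know a ring remains and keep looking, whereas someone who has found one can reasonably stop. You would boost single-ring accuracy while doing little for the rate of finding both. Since single-ring accuracy is your baseline, the subsequent search miss effect would grow with no worsening on two-ring screens.

1. Use this wording: "A screen may contain no closed rings, one or two. Click any you see, then press Enter." Check that neither the consent form nor your spoken briefing promises a ring, and that Enter works before any click. I would include some empty screens so nobody is misled.

2. Build the screens in matched sets of three. Start with both targets, then make one copy with the bold ring replaced by a broken one and another with the dim ring replaced. Put the three in different blocks.

3. For each person, calculate P(bold found alone) × P(dim found alone) − P(both found together). The product is what you would expect if the two detections were independent.

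4. Pilot it to see whether people will leave a screen empty-handed. Compare total search time on single-ring misses and hits, entering timeouts as 20 seconds. Similar times are reassuring. If misses run far longer, happen mostly by timeout and come with extra false clicks, look again at the wording and controls.

5. Quote your instructions in the paper and report one-ring and two-ring accuracy separately. If your effect differs from someone else's, see which component differs before claiming poorer second-target detection.

The promise could plausibly double your estimate or more, though the evidence on size is thin. Don't count on a short practice with feedback to remove the influence of wording, since later unnoticed misses just look like empty screens. Even the new wording sets an expectation, so present your estimate as belonging to those instructions.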